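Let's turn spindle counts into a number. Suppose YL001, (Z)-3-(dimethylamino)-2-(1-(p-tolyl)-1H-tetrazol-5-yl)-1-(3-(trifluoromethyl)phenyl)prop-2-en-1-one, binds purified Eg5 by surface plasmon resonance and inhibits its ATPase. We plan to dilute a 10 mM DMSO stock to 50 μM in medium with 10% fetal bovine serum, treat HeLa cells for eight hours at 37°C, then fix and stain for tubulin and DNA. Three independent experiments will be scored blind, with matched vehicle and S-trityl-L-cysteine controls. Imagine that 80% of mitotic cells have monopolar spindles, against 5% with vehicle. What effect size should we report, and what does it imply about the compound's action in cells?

We first subtract the vehicle value: 80% minus 5% is 75 percentage points, and the ratio is 16. We calculate the difference within each experiment and take the confidence interval from those three replicates.

Eg5 pushes the spindle poles apart, so inhibiting it should give monopolar spindles like those with S-trityl-L-cysteine. Could the compound's unsaturated carbonyl instead produce them by reacting with many proteins? It would have to be an effective electrophile, but the dimethylamino group donates electrons into the double bond, making it much less reactive than an ordinary enone. We would also expect widespread protein damage to block mitotic entry or cause assorted spindle defects. It is a poor explanation for four in five mitotic cells showing the very defect predicted by the binding and ATPase results.

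We therefore report a 75-percentage-point increase in monopolar spindles among mitotic cells, or 16 times the vehicle frequency, after eight hours at 50 μM. This strongly supports the conclusion that YL001 enters cells and inhibits Eg5, preventing spindle pole separation.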